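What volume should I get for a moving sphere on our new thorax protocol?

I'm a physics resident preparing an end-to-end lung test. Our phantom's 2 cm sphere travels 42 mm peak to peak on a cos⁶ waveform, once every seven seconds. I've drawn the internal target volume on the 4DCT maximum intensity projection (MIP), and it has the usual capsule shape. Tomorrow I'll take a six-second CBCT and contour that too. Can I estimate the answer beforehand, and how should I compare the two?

A fast CBCT is built from projections taken at successive angles during roughly one breath. Your sphere sits near exhale for many of those angles and visits the rest of its path for only a few. A MIP preserves brief visits, whereas CBCT turns them into weak, misshapen smears. So although a slightly shortened capsule seems the natural guess, you will probably see a compact blob of about 5 cc.

Here is how to predict and verify that.

1. Halve your travel to get A = 2.1 cm. With d = 2 cm, the resting volume is V = πd³/6 = 4.2 cc. Your capsule should be close to V + πd²A/2 = 17.4 cc.

2. Decide which side of the drop you are on, since this dominates everything else. Amplitudes of 10 mm or less reproduce the MIP. Those of 15 mm or more give only about 1.2V, so you stand to lose around two-thirds or more. Don't interpolate across the gap; scan it.

3. Check what is loaded. Sine and hysteresis traces preserve considerably more. With cos⁶, changing the algorithm or the period within four to eight seconds won't help, and metal artifact reduction can make even 10 mm collapse.

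4. Use −600 HU for the initial outline, then trim artifacts manually without altering the lung window.

5. Take several scans. Your breath outlasts the acquisition, so the starting phase can change the volume.

6. Fuse on the motionless phantom body and compute Dice. Complete envelopes score around 0.8, while yours will probably be a half or lower. The blob may look persuasive, since it can be 100–200 HU denser than the full envelope on averaged 4DCT, but never accept it as the range of motion.

7. Finish with a 60-second CBCT. It should recover the capsule to about 1 cc for amplitudes up to 20 mm. You are just beyond that, so consider adding a 20 mm run with its own MIP.

These rules are known only for this sphere size, periodic motion and one scanner model. An amplitude sweep will test them on yours. They remain untested in patients and soft-tissue backgrounds.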